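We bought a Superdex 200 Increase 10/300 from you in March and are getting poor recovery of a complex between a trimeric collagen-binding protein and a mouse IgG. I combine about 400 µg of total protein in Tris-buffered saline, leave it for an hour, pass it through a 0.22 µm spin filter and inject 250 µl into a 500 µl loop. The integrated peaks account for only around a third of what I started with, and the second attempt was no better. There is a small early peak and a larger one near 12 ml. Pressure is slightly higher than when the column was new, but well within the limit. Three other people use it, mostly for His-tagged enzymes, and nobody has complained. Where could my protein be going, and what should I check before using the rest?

My best bet is that your protein is staying on the spin filter. A trimer can present three epitopes and an IgG has two arms, so together they can form a cross-linked network too large to pass, especially near equal numbers of binding sites. The peak near 12 ml fits free IgG, although free trimer could run there too, and the early peak is probably large complexes near the void, at about 8 ml. Run both on SDS-PAGE.

Before using the rest, mix about 20 µg at the same concentrations, wait an hour and spin at 16,000 g for ten minutes. Filter the supernatant, then compare equivalent amounts of starting mixture, pellet, supernatant and filtrate on a gel, alongside an SDS extract of the membrane. Treat each protein alone the same way. A pellet or filter loss seen only with the mixture points to cross-linking.

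If so, the dependable fix is Fab fragments, at about 1.5 per trimer subunit, since they cannot bridge. For mouse IgG1, use immobilised ficin to make them. If you need intact IgG, add dilute trimer to a tenfold molar excess of antibody and expect a mixture of species.

If a protein is lost on the filter by itself, it is probably adsorbing, so centrifuge instead or use low-binding PVDF. If everything reaches the filtrate, inject 50 µg of each protein separately. Collagen-binding proteins can stick to carbohydrate matrices, and 300 to 500 mM NaCl may help. Check the arithmetic too: allow for any mixture left uninjected, each protein's extinction coefficient and the UV cell path length, often 2 mm. Your loop loading is fine.

The column itself is probably healthy, given the other users' results. The small pressure rise could be normal wear or trapped aggregate. If it keeps climbing, clean with one column volume of 0.5 M NaOH at low flow, rinse promptly with water and buffer, and replace the top filter if necessary.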